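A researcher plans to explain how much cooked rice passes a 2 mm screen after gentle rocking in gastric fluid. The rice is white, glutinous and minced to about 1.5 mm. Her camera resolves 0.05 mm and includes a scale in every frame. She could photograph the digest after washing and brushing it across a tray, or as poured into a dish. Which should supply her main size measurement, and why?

Model answer: Resolution might seem to favour the cleaner preparation, but 0.05 mm is ample for objects of this size in either picture. The real difference is that one preparation applies forces which the screened sample never experiences. Such handling can undo adhesion between particles, and the resulting measurement then describes components of the objects that were actually present.

Glutinous rice is sticky, and rocking may be too mild to part it. Washing and brushing could turn a lump that the screen would stop into several fragments that appear able to pass. She would overpredict passage, and might invoke slow digestion to explain the shortfall.

This needs checking in rice. The grounds for suspicion come from minced whey gels, where sticky gel set at pH 3 can be retained after tumbling while equally fine pH 5 gel passes completely, probably because the former clumps.

She should choose the digest as poured, and photograph it immediately in its own fluid, using a separate tube from the one screened. Tilting the dish will help distinguish attached pieces from mere neighbours. Each attached group should be measured whole, without software splitting, and the share of area in objects above 2 mm reported. She can then disperse the same material for comparison, with a nonsticky sample to gauge overlap. If rice does clump, the undisturbed image should show larger objects and agree better with retention.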